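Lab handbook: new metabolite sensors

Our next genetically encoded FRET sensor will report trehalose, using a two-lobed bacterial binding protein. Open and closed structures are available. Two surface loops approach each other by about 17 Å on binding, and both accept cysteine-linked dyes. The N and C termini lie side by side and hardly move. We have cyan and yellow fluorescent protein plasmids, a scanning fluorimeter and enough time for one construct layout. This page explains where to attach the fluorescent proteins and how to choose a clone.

1. **Fuse to the termini.** Build donor–linker–intact binding protein–linker–acceptor with exchangeable cassettes. The moving loops look better, but two bulky insertions may disturb folding or closure even where dyes are harmless. Adjacent termini can still give a good sensor, and more hits, probably through rotation. In E = 1/[1 + (r/R0)^6], R0^6 is proportional to the orientation factor κ², which ranges from 0 to 4. Efficiency can therefore change at constant separation r.

2. **Cross every native and circularly permuted donor with every such acceptor.** Five of each gives 25 pairs. Permutation changes how a fluorophore sits relative to its attachment point. Good pairings are hard to predict, so do not preselect.

3. **Record full emission spectra at low and high trehalose.** Keep clones whose donor and acceptor peaks move reproducibly in opposite directions. Either sign is acceptable, since closure can lower FRET. Reject intensity changes lacking this signature, however large, because they may have other causes.

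4. **Vary each linker independently over three, five and seven residues.** Length affects how closure reaches the fluorophores. Give rigid polyproline lower priority, as it may add nothing.

5. **Confirm reversible FRET by donor lifetime.** Use E = 1 − τ(sensor)/τ(donor alone), before addition, with sugar and after its removal. A real shift may be only a few tenths of a nanosecond.

6. **Titrate purified sensor with trehalose, competing sugars and mixtures.** Fusion can alter selectivity, and a response in cells does not establish specificity.

7. **Recalibrate in the destination compartment.** Both affinity and ratio change can deteriorate there.

8. **Keep insertions as the fallback.** The evidence favouring termini is narrow and the explanations are unproven, so let your spectra decide. If the library fails or the termini are needed for function, try exposed loops away from the pocket.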